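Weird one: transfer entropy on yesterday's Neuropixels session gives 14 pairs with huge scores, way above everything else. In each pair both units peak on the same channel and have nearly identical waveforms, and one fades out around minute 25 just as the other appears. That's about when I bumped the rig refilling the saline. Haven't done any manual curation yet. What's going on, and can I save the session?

Those are almost certainly 14 neurons that each got split in two, and the session is very likely fine. The bump shifted the probe relative to the tissue, the waveforms changed slightly, and the sorter started new clusters. One unit's firing then predicts the other's silence, and during the handover the two share bursts or double-counted spikes, all of which can inflate transfer entropy.

To confirm it, plot spike depth against time for the whole probe and look for a step near minute 25. Then open each pair in Phy. A split cell has similar autocorrelograms and waveform footprints in both clusters, and a combined firing rate that runs smoothly through the bump. Where the two overlap in time, the cross-correlogram should show a refractory gap, or a sharp zero-lag peak if spikes were counted twice. With little overlap, an empty correlogram proves nothing, so rely on the other checks.

If the shift is small, as the unchanged peak channels suggest, merge the pairs, remove duplicate spikes within about 0.5 ms, and check that refractory violations stay low. If many other units also change at that time, re-sort with motion correction, using Kilosort 4 or SpikeInterface, and check that the estimated motion captures the step. Do that before curating, since re-sorting discards your manual work. Either way, cut out the minute or so around the bump, and look at every unit's amplitude and rate over time, because these 14 are probably just the most obvious cases.

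Then rerun the transfer entropy with surrogates jittered within about 10 ms, which preserve slow rate changes that whole-session shuffles destroy. The huge scores should be gone, and believable connections should appear on both sides of the bump. If some units can't be matched confidently, analyse the periods before and after separately, or keep just the longer one. You'll lose sensitivity to weak connections, but the results will be sound.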